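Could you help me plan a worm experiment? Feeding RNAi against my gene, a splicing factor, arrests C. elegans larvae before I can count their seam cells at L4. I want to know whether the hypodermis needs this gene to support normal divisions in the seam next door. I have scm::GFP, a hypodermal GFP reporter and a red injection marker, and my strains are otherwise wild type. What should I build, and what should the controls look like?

Build a hairpin driven by dpy-7syn1 and put it in the strains you have. With a GFP version, expect strong hypodermal silencing while scm::GFP stays bright. It is natural to reason that systemic RNAi must silence two touching tissues alike, but that can predict near-total seam loss where none is visible. You can begin without a transport mutant.

1. Check that your promoter really is dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. Native dpy-7 is weakly active in dividing seam cells, which poses a plausible, though untested, risk of direct knockdown. For a seam comparison, fuse the first intron of srf-3 to a minimal pes-10 promoter.
2. Lay out the construct as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred base pairs of exon free of BpiI and Esp3I sites. A vector with one entry site per enzyme and non-palindromic overhangs will accept that product in both orientations in one Golden Gate reaction.
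4. Make GFP hairpins first, and test each driver against both reporters. Recognize carriers by your red marker.
5. Choose an exposure for each tissue on non-red siblings and leave it alone for carriers. Exposing longer to see leftover hypodermal GFP may saturate the seam.
6. Record each worm's signals as absent, reduced or unchanged, since carriers vary.
7. Swap in your splicing factor fragment and compare L4 seam counts between carriers and non-carriers, confirming that the animals escape arrest.

The evidence for a spared seam is qualitative, so modest knockdown remains possible, and confinement of seam hairpins has only indirect support. Other labs have mixed results, including spread from neurons and the pharynx, so redo the reporter test whenever the promoter, array dose or stage changes. If the neighboring tissue dims, cross in a sid-1 mutation. Restored fluorescence points to transport, while persistent silencing suggests a leaky promoter.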